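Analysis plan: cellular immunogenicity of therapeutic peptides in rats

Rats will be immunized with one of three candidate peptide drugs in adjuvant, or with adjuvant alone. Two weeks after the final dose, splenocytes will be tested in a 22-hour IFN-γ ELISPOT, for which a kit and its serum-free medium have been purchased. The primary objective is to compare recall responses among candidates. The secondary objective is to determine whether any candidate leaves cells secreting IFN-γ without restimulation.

**Rationale.** Both objectives require a medium that does not itself stimulate the cells. Proprietary formulations may contain proteins to which only one immunized group responds, so clean adjuvant controls are insufficient. Such spots would mimic ongoing activation, and subtracting them could understate recall. We will therefore compare media within animals before comparing candidates.

**Procedure.**

1. We will prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin, omitting serum, albumin and serum substitutes.
2. Cells from every rat in all four groups will be divided between this RPMI and kit medium. Each arm will use its own medium for resuspending cells, diluting peptides and filling wells.
3. Each arm will include no-peptide, irrelevant-peptide, matching-peptide and positive-control wells, starting at 400,000 cells per well and 20 µg/mL peptide.
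4. Spare cells will be frozen. Any repeat will include both media so that freezing cannot account for a difference.
5. For each rat and medium, we will report background and specific response, defined as matching-peptide spots minus no-peptide spots. Animals will be plotted individually because only some may be affected. No correction factor will be applied.

**Decision rules.** Background that is high in kit medium but collapses in RPMI, with specific responses retained, will be classified as medium-dependent. RPMI data will then be used for all groups. If both measures collapse, viability and positive controls will be reviewed before interpretation. Background persisting in both media will be described as compatible with activation in vivo, without being proof of it.

**Limits.** This approach rests on limited mouse evidence, and the suspected cross-reactivity is unconfirmed. A pilot must establish that rat splenocytes remain viable and responsive in protein-free RPMI for 22 hours. Longer cultures would require separate testing.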